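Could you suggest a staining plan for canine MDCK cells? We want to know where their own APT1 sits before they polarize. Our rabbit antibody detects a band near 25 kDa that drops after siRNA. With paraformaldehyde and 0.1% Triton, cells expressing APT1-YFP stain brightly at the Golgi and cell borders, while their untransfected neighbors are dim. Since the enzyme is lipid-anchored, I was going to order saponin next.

A protein can be readily detected on a denaturing blot yet inaccessible to the same antibody in fixed cells. Endogenous APT1 can behave this way, probably through epitope masking, which saponin is unlikely to relieve. I would denature the sample instead.

Your bright transfectants do not establish sensitivity at native levels. Their pattern also appears to be caused by the fluorescent protein, which is about as large as APT1. Expect the native enzyme to be chiefly mitochondrial.

1. Fix cells on glass with 3% paraformaldehyde at 37°C for 20 minutes.
2. Give three PBS washes, 10 minutes in 50 mM ammonium chloride, and three further washes.
3. In place of permeabilization, soak for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA at pH 9.0. Room temperature is a sensible choice.
4. Bring the plate to 95°C for 5 minutes with the coverslips covered in buffer. This and the soak are the essential changes.
5. Allow it to cool, and remove the SDS with at least three room-temperature PBS washes.
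6. Block in PBS with 0.5% BSA overnight, ideally at 4°C.
7. Add primary and then secondary antibody, each for 30 minutes at room temperature and each followed by three washes.

Experience elsewhere is mixed, and the validation rests on one antibody in human cells, so test this in yours. Process control and siRNA cultures with either retrieval or 5 minutes of 0.1% Triton, and keep whichever gives signal that knockdown removes.

Inspect cell loss and organelle shape. Co-stain with non-rabbit antibodies against TOM20 and GM130, making sure both still work after heating. Finally, blot gradient-purified mitochondria, where APT1 should enrich with TOM20 as tubulin and GM130 fall. Equal protein loading shows enrichment only, and weak cytosolic staining cannot exclude a soluble pool that SDS extracted.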